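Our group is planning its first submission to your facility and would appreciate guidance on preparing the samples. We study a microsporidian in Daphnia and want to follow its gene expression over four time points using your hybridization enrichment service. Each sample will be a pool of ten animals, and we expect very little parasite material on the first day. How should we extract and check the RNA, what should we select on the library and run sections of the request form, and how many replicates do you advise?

I recommend submitting DNase-treated total RNA for stranded, poly(A)-selected libraries with capture, using five independent pools per time point. Without poly(A) selection, rRNA can survive capture and crowd out coding reads from a scarce eukaryote, so your first day would suffer most.

1. Raise and expose each pool in its own jar. Four replicates is a sensible minimum, and six would help on the first day, when dropouts are likeliest. Add two unexposed pools to measure background, or a replicated set at each time if host expression matters.
2. Collect at the same time of day, rinse in clean medium, remove the liquid and snap freeze. A brief, consistent period in spore-free medium reduces gut contents.
3. Homogenize in TRIzol by bead beating with roughly 0.5 mm beads, since spores resist gentle lysis. Follow with column cleanup and DNase, mixing time points across extraction batches.
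4. Quantify by Qubit and check a Bioanalyzer or TapeStation trace, since poly(A) selection needs intact RNA. Aim for at least 200 ng, with A260/280 near 2.0, A260/230 above 1.8 and DV200 above 70%. Arthropod 28S rRNA can split on heating, so RIN may understate quality. Store at minus 80 C and ship on dry ice.
5. In the library section, choose the closest option to stranded mRNA (poly(A) selection) with hybridization enrichment and unique dual indexes. Request UMIs if available and capture pools grouped by parasite load. Include the species and reference genome, and confirm bait availability and minimum input before collecting.
6. In the run section, request paired-end 100 or 150 bp reads, starting at 20 to 30 million pairs per sample, with all samples sequenced together. Plan on about half of parasite-mapped reads being countable.

Before the full experiment, pilot two earliest and two latest pools, measuring load by RT-qPCR of a parasite housekeeping transcript. Carryover of rRNA varies between systems, so have the earliest pools captured with and without poly(A) selection. Check their coding and rRNA fractions, keeping multimappers, before settling the prep and depth. If the first day is barely detectable, consider a higher spore dose throughout or a slightly later first collection. A second capture round can raise the parasite fraction, but cannot recover transcripts missing from the library.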